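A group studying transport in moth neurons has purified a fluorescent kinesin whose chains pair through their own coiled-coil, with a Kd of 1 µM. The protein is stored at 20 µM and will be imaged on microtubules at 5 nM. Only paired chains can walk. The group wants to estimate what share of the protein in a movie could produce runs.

Chains pair in the stock but are observed after dilution. At total concentration C, equilibrium gives monomer M = (Kd/4)(√(1 + 8C/Kd) − 1) and paired fraction f = 1 − M/C. That means 85% initially and 1% eventually. Dilution makes reassociation slow, so

f(t) ≈ 0.01 + 0.84 exp(−k_off·t).

The equilibrium estimate therefore describes only late times, and Kd does not fix k_off. Prepare the chamber first, dilute the native protein, and load immediately. This suffices for myosin X, but this kinesin might separate too quickly. Check by comparing run counts from fresh and aged dilutions.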